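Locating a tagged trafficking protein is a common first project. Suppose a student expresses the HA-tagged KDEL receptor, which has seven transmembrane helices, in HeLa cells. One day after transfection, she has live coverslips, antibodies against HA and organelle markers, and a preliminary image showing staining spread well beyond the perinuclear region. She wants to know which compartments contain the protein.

Fix the cells directly, using 4% paraformaldehyde for 15 minutes. Wash with PBS, then block for 30 minutes in PBS containing 2.5% fetal bovine serum, 0.1% Triton X-100 and 0.2 M glycine. Stain for HA together with Golgi and endoplasmic reticulum markers, and use untransfected cells to judge background.

Widespread staining calls for different handling when a protein shuttles between cytosol and membranes. Overexpressed Rab12, tagged at either terminus, has a soluble population that obscures its Golgi population. The remedy there is to treat unfixed cells with 40 µg/mL digitonin for 5 minutes on ice and wash away the cytosol. That treatment has a mixed record across laboratories and should be checked against unextracted cells.

The KDEL receptor, however, spans the bilayer and has no soluble population to remove. Extraction would risk damaging the cells without clarifying the picture. Its broad distribution can be read in the ordinary way, by comparison with the markers. A network that coincides with the endoplasmic reticulum marker, for example, indicates receptor in that compartment.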